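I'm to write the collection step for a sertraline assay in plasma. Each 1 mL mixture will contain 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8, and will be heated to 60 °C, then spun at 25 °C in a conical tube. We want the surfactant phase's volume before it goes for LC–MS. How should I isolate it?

Pouring is simplest, though I'd be calling everything left behind "extract", and any second ingredient would make that figure too big. I'm reminded of dye-labelled virus-like particles, where stray cell vesicles in the preparation can carry most of the signal credited to the particles.

For that to happen here, another liquid would have to stay in the tube. With 20–30% ammonium acetate, one can: an aqueous layer sits beneath the surfactant, adding to its apparent volume until it's removed by microsyringe.

But my recipe calls for 10%. At that concentration, with this surfactant level, pH and temperature programme, plasma gives two layers with the surfactant at the bottom. There's no layer beneath it to remove. I'll specify decanting the aqueous layer, measuring the viscous phase, and diluting it with ethanol.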